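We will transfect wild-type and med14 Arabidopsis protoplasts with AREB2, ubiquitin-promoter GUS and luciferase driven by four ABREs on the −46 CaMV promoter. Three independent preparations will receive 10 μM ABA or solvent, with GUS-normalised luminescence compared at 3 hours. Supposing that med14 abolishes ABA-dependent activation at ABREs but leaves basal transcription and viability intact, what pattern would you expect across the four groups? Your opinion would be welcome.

AREB2 binds ABREs, but its full activity depends on phosphorylation by ABA-activated SnRK2 kinases. Wild-type protoplasts given ABA should therefore activate the reporter strongly, and 3 hours is enough for luciferase to accumulate. Dividing by ubiquitin-driven GUS corrects for differences in transfection and cell recovery, and with basal transcription and viability intact, it should serve both genotypes.

Could ABA and added AREB2 raise luminescence through the minimal promoter, the vector or luciferase itself? To obscure the comparison, that response would have to rival the one from four tandem ABREs. The −46 fragment supplies little more than a TATA box and start site, a chance binding site in the backbone would be poorly placed to compete with a multimer beside the promoter, and there is no reason to expect 10 μM ABA to stimulate the enzyme. Both genotypes also receive the same plasmids, so a general effect on luciferase would appear in both and would not explain a response confined to wild type. The four groups are adequate for this question.

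With solvent, both genotypes should give a comparatively low signal. Overexpressed AREB2 can have some activity without added hormone, so the wild-type baseline may sit somewhat higher if that activity also uses MED14. The clearest comparison is thus the ABA-to-solvent ratio within each genotype, calculated for each of the three preparations.

I would expect one high group and three low ones. Wild type with ABA should stand well above wild type with solvent, probably by severalfold or more as a rough estimate. The med14 protoplasts should give about the same low but measurable signal with either treatment, for an induction ratio close to one.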